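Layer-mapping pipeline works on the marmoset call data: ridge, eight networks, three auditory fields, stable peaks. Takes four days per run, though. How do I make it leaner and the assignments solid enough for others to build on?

I'd start by sharing the ridge computation across units and penalties, since repeated fitting is the likeliest place those four days go. Time one network first, and keep your current output as the reference for every change.

For speed, I'd work in this order:

- Cache activations once per network, already aligned to your neural time bins, so reruns skip extraction.
- Take one SVD per layer and training fold, and reuse it for all units, all three fields and about 15 log-spaced penalties. The himalaya package handles this on a GPU, where float32 usually suffices.
- Use kernel ridge when features outnumber samples, which gives the same predictions more cheaply. If both are large, try 500 to 1,000 principal components fitted on the training data, and confirm that the peaks hold.
- Run networks as parallel jobs, saving held-out predictions so that most statistics need no refitting.

Your peaks are stable under ridge, so the remaining work is showing how precise and general they are:

- Keep whole calls, and ideally callers, within one fold, and tune penalties in an inner loop.
- Bootstrap the saved predictions over calls about 1,000 times, using the same resamples for every layer. Report the peak, the layers indistinguishable from it, and each animal separately.
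- Run representational similarity analysis (RSA) on each field's population responses too. Ridge can ignore features the neurons lack, while RSA counts them against a layer, so even stable peaks may move. To see whether yours do, compare agreement between the metrics with each one's agreement across animals. Name a layer only where both agree, and otherwise label it with its metric.
- Express depth from 0 to 1 and test whether the ordering of fields agrees across networks under both metrics, because that transfers better than a layer number. If curves are broad, use their centre of mass too.
- Include a cochleagram baseline, untrained networks and a noise ceiling, to show what the learned features add.

For release, provide one configuration file, a pinned environment, checkpoint hashes, fold assignments and full layer curves. Include a small example that runs in minutes and recovers a known layer from simulated responses. It will double as your test whenever you change the code.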